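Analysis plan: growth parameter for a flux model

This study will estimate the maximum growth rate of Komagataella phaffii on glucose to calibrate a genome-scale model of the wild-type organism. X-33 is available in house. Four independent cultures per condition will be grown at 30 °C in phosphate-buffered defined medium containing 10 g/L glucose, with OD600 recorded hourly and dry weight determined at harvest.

The conventional analysis treats X-33 grown without amino acids as wild type, which risks building a strain defect into the model. Its His4 bears the C557G substitution, making growth slow unless histidine is provided, and it shares over 70 other mutations with its parent, GS115. Our wild-type parameter will therefore come from Y-11430 (CBS7435).

The X-33 maximum will be estimated separately, with L-histidine present from preculture onward. We expect about 5 g/L dry biomass, requiring 50–75 mg/L at an approximate demand of 10–15 mg/g. Both strains will be tested at 0, 75 and 150 mg/L.

For each culture, µ will be the regression slope of ln(OD) on time, excluding lag and deceleration. If 150 mg/L outperforms 75 mg/L, we will double again. Because the magnitude of the bias is poorly characterized, we will estimate it as 1 − µ(unsupplemented)/µ(supplemented). A strain difference that persists at sufficient histidine will be taken to suggest background mutations.

Every rate will be reported with its strain and dose. Simulations of supplemented cultures will allow histidine uptake up to biomass demand.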